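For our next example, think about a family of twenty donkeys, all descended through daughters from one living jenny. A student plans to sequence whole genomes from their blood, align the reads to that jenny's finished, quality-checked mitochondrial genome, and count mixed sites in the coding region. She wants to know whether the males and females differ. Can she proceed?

Donkey reads give far more mixed sites against a reference from the other mitochondrial clade than against one from their own. That creates false differences when a collection spans both clades and shares a single reference. But look at who supplies the reference here. All twenty animals, male and female, inherited their mitochondria from that very jenny, so there is no clade divergence between reads and reference. The student should align everyone to the jenny's sequence, apply her usual filters, and compare the sexes as planned.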